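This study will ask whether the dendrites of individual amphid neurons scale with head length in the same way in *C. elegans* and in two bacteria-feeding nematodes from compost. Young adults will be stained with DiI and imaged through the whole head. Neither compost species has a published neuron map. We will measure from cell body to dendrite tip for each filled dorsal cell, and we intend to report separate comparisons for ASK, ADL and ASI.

Cell identity will be settled before any lengths are compared. A dorsal trio in another nematode can resemble that of *C. elegans* while carrying the ADL-like axon at a different position. Pairing cells by order could then make a difference between neurons look like a difference between species.

1. Filled cells in each compost species will receive neutral numbers, which will stay attached to all measurements.
2. Each axon will be traced. A cell whose axon avoids the amphid commissure and sends branches dorsally and ventrally will be matched to ADL, wherever it lies in the row.
3. The remaining cells will be assessed by their position relative to that anchor and by their endings, using electron microscopy where needed. Candidates will include neurons that do not normally fill in *C. elegans*. Paired cilia on a swollen base, for example, would favor ADF.
4. Names resting mainly on position or ending shape will be reported as provisional.

Dendrite length will be regressed on head length for each numbered cell. Only anatomically matched cells will enter the between-species comparison, and the rest will be reported by number.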